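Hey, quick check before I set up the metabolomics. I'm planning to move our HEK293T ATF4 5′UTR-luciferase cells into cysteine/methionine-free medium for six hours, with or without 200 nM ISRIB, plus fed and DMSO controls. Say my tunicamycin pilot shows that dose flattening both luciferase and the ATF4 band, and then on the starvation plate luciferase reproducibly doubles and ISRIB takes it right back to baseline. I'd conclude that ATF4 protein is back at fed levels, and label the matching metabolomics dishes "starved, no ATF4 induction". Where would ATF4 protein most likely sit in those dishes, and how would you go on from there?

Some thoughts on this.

The label is a claim about endogenous ATF4 protein, but the starvation plate only reports luciferase made behind the ATF4 leader. Real ATF4 also depends on how much of its own mRNA is present and how fast the protein is degraded, and the reporter captures neither.

The tunicamycin pilot rules out inactive ISRIB and shows that reporter and protein agree when PERK drives the response. Does that carry over to removing both sulfur amino acids? ISRIB can be overwhelmed by strong eIF2α phosphorylation, though complete reversal of the reporter makes that a smaller worry. What bothers me more is that methionine withdrawal does more than activate GCN2. It limits charged initiator tRNA and lowers S-adenosylmethionine, so it can alter initiation and gene expression by routes that boosting eIF2B won't repair. Cysteine loss adds oxidative stress, which can raise ATF4 transcription.

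Luciferase also has to be synthesized while two amino acids are scarce, so a reading equal to fed cells could conceal preferential translation against a depressed background. ISRIB could therefore erase the doubling while ATF4 stays induced, and none of the planned controls would notice, because the only blot was done under a different stress.

My expectation is that ATF4 protein in the starved ISRIB dishes remains above fed levels, possibly close to starvation alone. I'm moderately confident of the direction and much less sure of the size. Before committing the metabolomics, I'd blot ATF4 in sister dishes at six hours, fed and starved, each with DMSO or ISRIB, and meanwhile label the condition "starved + ISRIB". If the band returns to baseline, the original label is earned. If it persists, I'd use ATF4 knockout cells to get starvation without ATF4.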